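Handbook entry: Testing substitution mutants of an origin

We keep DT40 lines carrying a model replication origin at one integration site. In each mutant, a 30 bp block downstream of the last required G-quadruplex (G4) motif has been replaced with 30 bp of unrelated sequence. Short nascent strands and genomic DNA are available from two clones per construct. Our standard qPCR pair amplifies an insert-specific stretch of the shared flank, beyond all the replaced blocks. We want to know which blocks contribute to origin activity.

Use the standard pair for every line.

1. Confirm the spacing on the construct maps. Nascent strand signal forms a peak, so a deletion or insertion between the G4 and the amplicon can change the reading without changing origin strength. Such constructs need amplicons placed at equal distances from the G4. Here, 30 bp replaces 30 bp, so the distance is already equal and no redesign is needed.
2. Calibrate the pair on each line's genomic DNA, because quantification depends on primer efficiency.
3. Express enrichment relative to a strong endogenous origin in the same preparation, allowing for copy number. This controls for differences in strand recovery.
4. Measure a site about 5 kb away, so that weak initiation can be distinguished from background.
5. Compare each mutant with the parent in both clones, because one clone may be atypical. A reproducible drop points to a contribution from that block, provided initiation remains anchored to the motifs. If you suspect that it has spread or moved, measure further positions before ranking the mutants.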